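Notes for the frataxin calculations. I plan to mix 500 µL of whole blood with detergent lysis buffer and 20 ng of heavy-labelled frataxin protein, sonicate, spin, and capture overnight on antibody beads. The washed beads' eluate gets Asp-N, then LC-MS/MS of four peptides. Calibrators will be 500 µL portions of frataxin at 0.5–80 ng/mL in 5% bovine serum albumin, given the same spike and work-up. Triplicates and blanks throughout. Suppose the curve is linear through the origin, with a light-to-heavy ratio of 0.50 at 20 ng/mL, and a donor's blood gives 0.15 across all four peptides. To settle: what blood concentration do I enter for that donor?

The spike is 20 ng per 500 µL, equivalent to 40 ng/mL. A 20 ng/mL calibrator contains 10 ng of light protein, so its ratio of 0.50 is just what equal recovery and response predict.

Blood is a much dirtier matrix than albumin solution, and it could reduce antibody capture, slow digestion or suppress ionisation. To bias your answer, though, it must affect light and heavy frataxin differently. Your standard is a protein added at lysis, so it shares losses to the pellet, tube walls, unbound fraction and washes. Both forms then undergo the same Asp-N digestion, and their peptides elute and ionise essentially together. Even halving the recovery would halve both signals and leave the ratio intact. Agreement across four peptides also argues against an interfering peak or a peptide-specific cleavage problem.

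The step the spike cannot follow is release from the cells. Endogenous frataxin sits in red-cell cytosol and in the mitochondria of platelets and leukocytes, and any that remained trapped would be discarded with the pellet. However, it is a small, soluble protein, and detergent plus sonication should open those compartments efficiently. Overnight incubation then gives the released protein ample time to mix with the standard. Nothing here suggests a loss large enough to warrant correction.

The calibration slope is 0.50 divided by 20, or 0.025 per ng/mL, and 0.15 divided by 0.025 gives 6.0 ng/mL, comfortably within your range. As a check, 0.15 times the 20 ng spike is 3.0 ng in 0.5 mL of blood. Samples and calibrators have the same starting volume and work-up, so no dilution or recovery factor is needed. Enter 6.0 ng/mL of whole blood.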